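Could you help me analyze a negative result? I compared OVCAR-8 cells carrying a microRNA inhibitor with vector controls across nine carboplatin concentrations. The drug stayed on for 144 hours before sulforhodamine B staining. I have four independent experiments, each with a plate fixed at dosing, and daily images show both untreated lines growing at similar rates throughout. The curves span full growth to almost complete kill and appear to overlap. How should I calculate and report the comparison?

You can use the standard IC50 comparison on the data you have. Overlapping carboplatin curves are doubtful when the assay ends at around 72 hours, probably because damaged cells have yet to die and still contribute protein. Your exposure lasted six days, with controls growing throughout, so you have already allowed for that delay.

1. Subtract the cell-free blank from every reading. Exclude wells only for recorded technical faults, such as a scratched monolayer.

2. Within each experiment, average the technical replicates and divide each treated signal by the untreated signal from the same line.

3. Fit a four-parameter logistic curve against log concentration, separately for each line in each experiment. Use the same IC50 definition throughout, and check that measured doses lie on both sides of each estimate.

4. Calculate IC50(inhibitor)/IC50(vector) within each experiment and take its natural logarithm. This gives four independent values.

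5. Find their mean, m, and standard deviation, s. Fold resistance is exp(m). With four experiments, the 95% confidence interval is exp(m ± 3.18 × s/2).

6. Plot both curves and show the four individual ratios. Look at the slopes and lower plateaus too, since an IC50 summarizes only part of a curve.

7. State the exposure time with the result. If the interval includes 1, write: "No difference in carboplatin sensitivity was detected after 144 hours of continuous exposure." Follow this with the ratio and its interval, so that readers can see how large an effect remains compatible with your data.

The untreated lines grew at similar rates, so unequal growth is unlikely to distort the comparison, and your dosing-day plates let you document that. You do not need another time course to support this statement. Go ahead and write it up for this cell line under these conditions.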